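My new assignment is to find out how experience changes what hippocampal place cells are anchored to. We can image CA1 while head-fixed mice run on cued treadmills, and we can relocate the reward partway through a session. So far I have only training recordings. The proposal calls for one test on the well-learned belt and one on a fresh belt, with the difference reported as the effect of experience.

What changes between those tests? Familiarity does, but so does the number of environments in which the animal has done this task. Goal-referenced cells can dominate a second environment and still dominate after matched training. Two tests would leave me unable to distinguish that from novelty.

I need three. The baseline must come before any exposure to belt two, because returning may not restore it. The next test comes on first exposure. The decisive one comes when belt two has accumulated as many laps as belt one.

Each time, I will record about 100 laps, shift the reward by half the belt, and record another 100. Among cells with reliable fields throughout, I will count those that stay, follow, or fall between, mouse by mouse. A bias that subsides suggests novelty, while one that remains suggests history. I will also counterbalance the belts and retest controls that never leave the first.

I should not presume the answer. Persistence has only narrow support from tactile belts, and virtual tracks can give much weaker goal shifts. That disagreement between labs is unresolved, so our setup needs testing.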